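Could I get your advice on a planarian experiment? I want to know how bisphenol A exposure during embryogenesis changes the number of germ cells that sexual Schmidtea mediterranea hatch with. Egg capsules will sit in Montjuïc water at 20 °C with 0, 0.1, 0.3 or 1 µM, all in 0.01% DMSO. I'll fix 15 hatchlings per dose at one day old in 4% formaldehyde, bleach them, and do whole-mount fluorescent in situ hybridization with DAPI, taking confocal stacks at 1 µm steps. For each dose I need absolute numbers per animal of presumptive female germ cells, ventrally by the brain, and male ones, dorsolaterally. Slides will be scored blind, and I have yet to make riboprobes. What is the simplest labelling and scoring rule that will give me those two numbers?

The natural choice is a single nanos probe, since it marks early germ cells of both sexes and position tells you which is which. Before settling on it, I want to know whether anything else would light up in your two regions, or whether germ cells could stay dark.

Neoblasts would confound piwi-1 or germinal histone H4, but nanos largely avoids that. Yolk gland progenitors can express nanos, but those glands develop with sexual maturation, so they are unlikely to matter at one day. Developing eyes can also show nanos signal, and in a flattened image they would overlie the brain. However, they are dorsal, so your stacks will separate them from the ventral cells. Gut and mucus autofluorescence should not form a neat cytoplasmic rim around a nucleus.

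That clears only the sources I can name. The eyes show that somatic cells can express nanos, and any such cells beside the brain would have a perfectly convincing rim. Reasoning cannot tell me whether they exist there. Experimental evidence, though limited, suggests that they do: at one day, only about two in five ventral nanos-positive cells carry piwi-1, which germ cells share with neoblasts. The rest are probably somatic, though their identity is unsettled. Dorsolateral cells do not have this problem.

A fixed correction would be unsafe, because bisphenol A might affect the two kinds of ventral cell differently. Nor would klf4l do as the confirming marker, since it misses nearly half the female germ cells at this age.

I would therefore label nanos and piwi-1 in separate colours with DAPI. Working through single sections, count each nucleus surrounded by both signals once, excluding the eyes, and report ventral cells by the brain as female and dorsolateral cells as male for each animal. Try a few untreated one-day hatchlings first, which will reveal the ventral cells with nanos alone. To make sure germ cells are not staying dark through weak staining, check that both regions show nanos and that nearly all the dorsolateral cells also show piwi-1.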